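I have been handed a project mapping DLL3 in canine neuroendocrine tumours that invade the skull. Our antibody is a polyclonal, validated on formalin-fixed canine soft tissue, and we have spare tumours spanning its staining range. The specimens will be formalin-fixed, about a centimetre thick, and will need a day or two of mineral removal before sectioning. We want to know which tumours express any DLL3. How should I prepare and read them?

I would be carrying an assay across a processing step that its validation never included. Aggressive preparation may cause errors in both directions, taking real signal away and making target-free cells stain. Checking only that a positive sample stays positive would catch half the problem.

Here the new step is decalcification, and false staining would make me list negative tumours as expressers. In human cell lines stained with the SP347 antibody, 24–48 hours in formic/hydrochloric acid weakens genuine granular cytoplasmic DLL3 staining and can produce membranous staining in negative cells. The mechanism is unknown, so for a different antibody in dogs this is a suspicion that I need to test.

I'll save soft tumour undecalcified wherever possible, and try formic acid/sodium formate at pH 2.2 for the rest. First, replicate pieces of negative, low and higher expressers will go through the full exposure, with matched pieces given only 24 hours in formalin. Two readers will compare scores and localisation. I'll accept the process only if negatives stay blank, low expressers remain visible, the pattern holds and shifts are within replicate and reader variation. Should any specimen need prolonged strong acid and then stain only at membranes, I'll record it as indeterminate and resolve it on undecalcified tumour.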